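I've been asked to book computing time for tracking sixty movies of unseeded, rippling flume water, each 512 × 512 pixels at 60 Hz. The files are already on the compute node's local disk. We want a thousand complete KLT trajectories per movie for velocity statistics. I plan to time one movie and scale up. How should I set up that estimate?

Network transfer would normally be the worry, but the files are local. What gives me pause is that the targets all resemble each other and won't keep their shapes. Small patches of such scenes probably get paired with the wrong counterpart, so a run can finish quickly and still be wrong.

With ripples, the default 31-pixel window and three levels can yield false jumps that inflate variance and kurtosis. If I time those defaults, or a smaller window, I'll be budgeting for an analysis that we may have to discard, and booking too little for its slower replacement.

I'll therefore benchmark with a 129 × 129 window and one pyramid level. I'll put the forward-backward threshold at 8 pixels, since 0.25 could throw out most tracks. As these are only starting values, I'll inspect the overlay first. Then I'll use the surviving fraction to decide how many frames to seed, time that complete run, and multiply by sixty.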